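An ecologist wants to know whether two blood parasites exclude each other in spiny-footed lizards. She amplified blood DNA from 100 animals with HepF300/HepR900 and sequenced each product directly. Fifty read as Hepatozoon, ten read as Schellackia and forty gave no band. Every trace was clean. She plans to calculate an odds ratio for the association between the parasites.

Both parasites were scored from a single product, for which their templates competed.

Suppose a tube starts with H Hepatozoon copies and S Schellackia copies, multiplying by factors h and s per cycle. After n exponential cycles, the product ratio is (S/H) × (s/h)^n. These primers favor Schellackia despite being designed for Hepatozoon, so even sparse Schellackia can dominate. Direct sequencing then displays the dominant product.

A clean Schellackia trace therefore fits both single and mixed infection. Let x of the ten be mixed. The table becomes x with both, 10 − x with Schellackia alone, 50 with Hepatozoon alone and 40 with neither detected, giving:

Odds ratio = 40x / [50(10 − x)].

Reading the traces literally assumes x = 0, which manufactures perfect exclusion. These data actually allow anything from zero to infinity.

Measure x by retesting those ten with hemogregarine-specific HEMO primers or melt-curve qPCR. The other cells can also conceal missed infections, so preferably check everyone by qPCR and smear. The advantage s/h is unmeasured and rests on few observations, so test known mixtures before claiming exclusion.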